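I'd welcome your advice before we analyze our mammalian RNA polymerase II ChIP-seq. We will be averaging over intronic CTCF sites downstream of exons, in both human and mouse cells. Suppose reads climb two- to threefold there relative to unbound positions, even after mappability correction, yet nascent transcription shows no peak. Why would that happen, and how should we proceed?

Those sites are already over-represented in the chromatin entering the immunoprecipitation, and the ChIP inherits the excess. That much is known. Why they are over-represented is unsettled, though easier fragmentation of accessible chromatin is one possibility. For each dataset, sequence identically prepared input to comparable depth, view it separately at CTCF and control positions, and compare ChIP reads per input read with duplicates removed. This removes the bump. Any leftover enrichment needs a check for dipping input and independent confirmation. If input climbs as far as ChIP, report no detectable enrichment beyond input.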